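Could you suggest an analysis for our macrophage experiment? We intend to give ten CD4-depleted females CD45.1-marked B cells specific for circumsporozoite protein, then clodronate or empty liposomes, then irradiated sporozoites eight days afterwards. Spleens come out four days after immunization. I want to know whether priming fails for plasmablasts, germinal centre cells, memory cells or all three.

Bead-count and report total splenic B cells first. With this regimen, clodronate can greatly reduce the whole pool, and only plasmablasts drop detectably further, so raw counts may overstate the priming defect. Labs get differing results, which makes your own totals essential. If they match controls, compare donor cells per spleen. If they are lower, calculate 100 × subset count ÷ total B cells for each mouse, and see which subsets remain reduced before you call any of them a priming failure.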